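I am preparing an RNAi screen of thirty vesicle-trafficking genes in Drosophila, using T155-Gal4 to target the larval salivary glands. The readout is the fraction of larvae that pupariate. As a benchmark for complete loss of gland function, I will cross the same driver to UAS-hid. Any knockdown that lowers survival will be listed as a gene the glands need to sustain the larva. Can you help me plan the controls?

Your hit list could blame the glands for deaths caused in other organs. T155 with hid kills every larva, which makes the glands look indispensable, yet glandless larvae can pupariate on soft food. The driver probably reaches vital tissues, where your RNAi would act too. Substituting AB1, C147 or 34B brings the same lethality.

Build the screen around unshocked, GawB-derived hsp70-Gal4, which is on in the glands throughout larval life. Verify the construct, then inspect each instar with UAS-nuclear-GFP for stray expression.

For your benchmark, drive hid and GFP together. You want larvae that lack glands and still pupariate, alongside GFP-only controls with conspicuous glands. Require that result of any driver before starting knockdowns.

Run all crosses at 25°C on newly made yeast paste, about half dry yeast and half water, and do not let it dry. Avoid 30°C or above, including Gal80ts shifts, because heat can activate this driver everywhere.

Measure your own baseline survival, as the evidence is only qualitative. Even a driver that passes could express in a dispensable tissue.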